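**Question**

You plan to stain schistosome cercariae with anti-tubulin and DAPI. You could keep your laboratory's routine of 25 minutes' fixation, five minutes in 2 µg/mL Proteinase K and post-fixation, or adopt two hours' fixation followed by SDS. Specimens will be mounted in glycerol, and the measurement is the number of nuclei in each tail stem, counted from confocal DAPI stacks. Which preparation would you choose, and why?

**Model answer**

The routine exposes a specimen to an enzyme before measurement, and enzymes can remove more than the intended barrier. Warm, prolonged enzymatic detachment of macrophages, for example, dims their surface marker CD11b, probably by cutting it. In cercariae, Proteinase K impairs synapsin staining and often erases neural tubulin labeling while sparing flame cells, probably through epitope loss. Mapping synapsin therefore calls for 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS, without protease.

To bias a result, however, the lost signal must contribute to it. These counts come from DAPI bound to DNA, which Proteinase K does not cut. The nerves may well go dark without changing the number of nuclei. I would keep the shorter, established routine and count as planned.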